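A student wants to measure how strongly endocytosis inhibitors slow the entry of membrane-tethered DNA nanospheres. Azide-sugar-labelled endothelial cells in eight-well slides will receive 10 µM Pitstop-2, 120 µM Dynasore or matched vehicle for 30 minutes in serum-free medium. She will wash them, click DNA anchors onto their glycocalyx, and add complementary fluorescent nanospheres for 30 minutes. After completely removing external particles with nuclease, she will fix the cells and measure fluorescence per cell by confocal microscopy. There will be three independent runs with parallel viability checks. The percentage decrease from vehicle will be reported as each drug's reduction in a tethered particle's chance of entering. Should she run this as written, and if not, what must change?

Internal fluorescence is approximately the number of particles tethered, multiplied by the fraction entering, multiplied by the brightness per particle. A decrease measures the middle term only if the others are unchanged, and reflects the full drug effect only if inhibition lasts throughout entry.

Consider duration first. Both inhibitors are reversible small molecules, and endocytosis can recover within tens of minutes of washing. The click step and particle incubation together leave more than 30 minutes without drug, whereas a coated pit forms in about a minute. Much of the uptake could therefore occur in recovered cells. A true 80% block lasting through only a quarter of the uptake period would appear as 20%.

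Next comes the number tethered. Surface glycoproteins are internalised and recycled over minutes to hours, so a 30-minute pretreatment could shift the azide pool available for anchoring. The bulk glycocalyx may change little, but even a modest shift matters: 30% more tethering turns a true halving of entry probability into an apparent 35% reduction. Nuclease destroys the evidence needed to detect this. Matched undigested wells retain it, since their signal includes both surface and internal particles.

The remaining concerns are smaller. External fluorescence is stated to be completely removed, viability checks cover gross toxicity, and serum-free medium avoids drug binding by albumin. Imperfect inhibitor specificity would limit claims about pathways, but the reported quantity is simply each drug's effect. Three independent runs reasonably estimate variability, although they cannot remove either bias.

The protocol needs two changes. Keep each inhibitor or vehicle present, serum-free, through anchoring and nanosphere incubation. Add matched wells without nuclease for every condition, and calculate the reduction from the ratio of internal to total cell-associated fluorescence. Washout is very likely to understate inhibition; unequal tethering is an unproven risk, but a per-particle claim requires that denominator.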